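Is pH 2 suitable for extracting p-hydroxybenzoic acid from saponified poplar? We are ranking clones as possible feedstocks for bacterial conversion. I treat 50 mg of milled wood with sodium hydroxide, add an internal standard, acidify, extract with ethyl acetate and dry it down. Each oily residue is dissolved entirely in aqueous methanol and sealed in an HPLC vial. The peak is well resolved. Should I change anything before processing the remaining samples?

Your procedure is suitable, so carry on. At pH 2, p-hydroxybenzoic acid is almost entirely uncharged and partitions well into ethyl acetate.

This workup causes trouble when the oil is neutralized and given to living cells. Other acids in the residue consume extra base, and the resulting cations can suppress conversion. That is the reason for preparing culture feeds by extraction near pH 5.5 followed by transfer into water. Your residues go straight into HPLC vials, with no neutralization and no organism to inhibit.

Extract each hydrolysate two or three times, pool the organic layers, dry them gently and redissolve in a fixed volume. Quantify against authentic standards, using the ratio of analyte area to internal standard area. Multiply concentration by volume and any dilution factor, then divide by dry wood mass. Include a reagent blank and a spiked sample to check contamination and recovery. Keep the hydrolysis conditions identical across clones, and rank them using replicate preparations.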